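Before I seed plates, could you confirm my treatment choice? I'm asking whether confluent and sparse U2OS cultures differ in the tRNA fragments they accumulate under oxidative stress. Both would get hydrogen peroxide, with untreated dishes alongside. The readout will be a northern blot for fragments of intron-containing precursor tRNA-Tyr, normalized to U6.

Your treatment fits. Peroxide falls short in U2OS cells when the goal is mature tRNA halves. For those, menadione is the default for N-acetylcysteine-sensitive cleavage, with a pilot blot because labs report different outcomes.

You are measuring precursor tRNA-Tyr fragments, which build up after peroxide even without mature halves. Make the dilution fresh, match exposure times, and account for cell number when dosing, since crowded cultures clear peroxide faster. Seed your plates and keep peroxide as the stressor.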